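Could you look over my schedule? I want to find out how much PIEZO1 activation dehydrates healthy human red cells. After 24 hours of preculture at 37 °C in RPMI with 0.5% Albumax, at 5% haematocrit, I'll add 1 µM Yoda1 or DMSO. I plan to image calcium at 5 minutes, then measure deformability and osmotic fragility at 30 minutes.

Add fragility samples at 6 and 24 hours, each with its own DMSO control. Calcium rises within minutes, but in your medium detectable dehydration takes about 6 hours, so stopping at 30 minutes would miss it. Look for curves shifted toward lower tonicity.

Check your stock and assay on fresh, washed cells at 2.5% haematocrit in buffered saline with 2 mM calcium, where 1 µM Yoda1 gives a shift against DMSO within 30 minutes at 37 °C.

Use your early sample to describe hydration during the deformability test, and judge eventual dehydration from the late ones.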